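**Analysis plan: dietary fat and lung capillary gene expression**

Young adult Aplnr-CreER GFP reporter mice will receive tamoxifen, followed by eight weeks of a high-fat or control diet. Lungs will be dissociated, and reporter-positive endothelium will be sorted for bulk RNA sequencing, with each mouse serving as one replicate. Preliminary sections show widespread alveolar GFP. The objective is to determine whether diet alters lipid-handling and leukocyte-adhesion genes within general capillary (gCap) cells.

**Population.** Live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets will be considered gCap-enriched, with unknown purity. The driver also marks arterial and venous subsets, whose varying recovery could imitate a dietary effect on adhesion genes. We will therefore evaluate an additional CD157⁻ Kit-high gate.

**Validation.** Because this gate is provisional, a pilot in each diet group will compare parent, retained and rejected fractions, using fluorescence-minus-one boundaries. We will quantify Slc6a2, Bst1, Amigo2, Gja5, Aplnr and Kit. Acceptance requires preserved Aplnr and depletion of Slc6a2, Amigo2 and Gja5, which are independent of the sorting stains. Gpihbp1 and Npr3 will not count as evidence, since labeled venules express them. Gates will be tightened until depletion plateaus or yield limits library preparation. If feasible, single-cell profiling will count remaining contaminants, and any sign of lung injury will prompt revalidation.

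**Reporting.** If validation succeeds, diets will be compared in the retained fraction. Otherwise, findings will be attributed to gCap-enriched Aplnr-lineage endothelium, and claims specific to gCap cells will await single-cell sequencing.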